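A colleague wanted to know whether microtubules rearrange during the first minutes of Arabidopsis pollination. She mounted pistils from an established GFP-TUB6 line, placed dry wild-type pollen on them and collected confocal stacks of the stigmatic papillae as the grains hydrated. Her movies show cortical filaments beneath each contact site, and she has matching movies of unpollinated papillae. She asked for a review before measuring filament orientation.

Her marker suits the question, and she should go ahead.

Tagged tubulin becomes a problem when the microtubules of interest lie inside an Arabidopsis pollen grain. There it gives mostly diffuse fluorescence, even with pollen-expressed isoforms, and the better choice is a moderately expressed, N-terminally tagged MAP4 microtubule-binding domain driven by LAT52. Her pollen, however, is unlabelled. She is measuring papillae, which are somatic cells, where tagged tubulin normally works. The filaments in her movies are what she should expect, so there is no reason to build another line.

She can finish the analysis in the usual way.

1. Confirm that pollinated and unpollinated pistils came from flowers of the same stage and were imaged with the same settings.
2. Exclude damaged papillae and saturated images, applying the same rules to both groups.
3. Correct each movie for drift and project only the slices containing the cortex of interest.
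4. Draw a region beneath each contact site, and a region of similar size and position in each unpollinated papilla. Keep the autofluorescent pollen wall outside these regions.
5. Measure mean filament angle relative to the papilla's long axis, together with the degree of alignment, using a tool such as FibrilTool.
6. Calculate the change from the first frame and compare groups over equal intervals. The unpollinated movies show how much change comes from mounting and illumination alone.
7. Summarise the results by plant, since papillae on one stigma are not independent replicates.

Experience with microtubule markers is mixed across laboratories, so she should make the routine check that her line has normally shaped papillae and that filaments remain clear through the last frame. She can then report the orientation measurements from the GFP-TUB6 movies she already has.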